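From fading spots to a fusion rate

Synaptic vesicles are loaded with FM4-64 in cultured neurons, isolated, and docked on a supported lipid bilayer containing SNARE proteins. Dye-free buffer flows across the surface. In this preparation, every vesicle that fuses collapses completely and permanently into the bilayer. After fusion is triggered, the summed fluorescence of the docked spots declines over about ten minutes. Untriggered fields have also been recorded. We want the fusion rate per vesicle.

The usual approach equates the fluorescence decay constant with the fusion rate, and its weakness is the assumption that one fusion removes all of a vesicle's dye. A derivation shows whether that matters here.

Let labeled vesicles fuse at rate k, and let each fusion remove a fraction f of their dye. During a short interval dt, the vesicles that fuse carry fluorescence F × k × dt. The amount lost is f times this, giving dF/dt = −f × k × F. The measured constant is therefore f × k.

In living terminals, membrane can be retrieved before FM4-64 departs, even under perfusion, and an f of one half would halve the apparent rate. There, one keeps a β-cyclodextrin scavenger such as Advasep-7 or Captisol flowing during stimulation. Experience with this is not uniform across laboratories, so one also verifies that the faster-dissociating FM2-10 gives no quicker decay.

These vesicles, however, merge permanently with the bilayer. Nothing retrieves them, and their dye spreads away from the spot and washes off quickly compared with a ten-minute decay. Thus f = 1, no scavenger is needed, and the ordinary analysis holds:

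1. Subtract the local bilayer background from each spot, and sum the spots.
2. Divide by the normalized trace from untriggered fields to correct for bleaching and other losses unrelated to the trigger.
3. Subtract the final plateau, which represents vesicles unable to fuse, and scale the starting signal to one.
4. For each window of length Δt, calculate k ≈ [F(t) − F(t + Δt)]/[Δt × F(t)], keeping Δt short relative to the decay.
5. If k is constant, integration gives F(t) = exp(−kt), so fit that curve. If it changes, report its time course.

The resulting k is the triggered fusion rate per fusion-competent vesicle, and it needs no correction for retained dye.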